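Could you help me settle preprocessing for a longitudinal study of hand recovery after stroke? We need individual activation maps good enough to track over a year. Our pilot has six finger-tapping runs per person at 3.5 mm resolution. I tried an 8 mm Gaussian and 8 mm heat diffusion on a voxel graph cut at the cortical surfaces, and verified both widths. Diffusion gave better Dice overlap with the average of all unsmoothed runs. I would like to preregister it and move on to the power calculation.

Cortex is only about one voxel thick at your resolution, so cutting connections leaves far fewer voxels to average, even at a verified width. Diffusion may have won by smoothing less, which your unsmoothed reference probably rewards. Settle this first, because power depends on the noise that remains.

1. Rebuild the references from runs you are not scoring.
2. Analyze the pilot unsmoothed and with both methods at 3, 6, 9 and 12 mm.
3. Pass many unit-variance white noise volumes through each person's pipelines, including resampling. In each gray matter voxel, the effective number averaged is N = 1/output variance.
4. Add a narrower Gaussian matching the median N of your 8 mm diffusion. This is the decisive control. Check real residual variance too, since spatially correlated noise makes the match approximate.
5. Plot Dice, correlation and absolute error against N.

Preregister diffusion on accuracy grounds if it beats both the matched Gaussian and no smoothing. If the methods share a curve, averaging suffices to explain the gap. Then measure the chosen pipeline's between-run variability for your power calculation.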